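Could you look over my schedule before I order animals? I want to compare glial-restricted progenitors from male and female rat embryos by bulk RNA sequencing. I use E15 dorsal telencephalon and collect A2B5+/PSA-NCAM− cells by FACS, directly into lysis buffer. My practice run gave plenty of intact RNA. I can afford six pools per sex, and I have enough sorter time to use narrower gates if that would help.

Add a week of culture between sorting and lysis. Only about a fifth of the cells in your gate are likely to be progenitors. The rest are postmitotic neurons with the same surface markers, so even narrow gates would leave you mostly comparing male and female neurons.

Collect live cells and stain a little of each pool for βIII-tubulin to learn your starting point. Seed the remainder onto fibronectin/laminin at 37°C, using DMEM/F12, N2-type supplements and 10 ng/mL bFGF. Leave out serum, and do not swap bFGF for PDGF-AA. Over about seven days, passage twice and throw away whatever fails to attach. Neurons drop out because they stick less well and survive poorly in this medium.

Support for this approach is thin, so verify each pool in a sister well. Aim for no βIII-tubulin+ cells among 300, and check that parallel cultures differentiate into both glial types without making neurons.

Give both sexes identical culture times and passage numbers. Your conclusions will apply to expanded cells. For differences within the embryo, pilot single-cell sequencing.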